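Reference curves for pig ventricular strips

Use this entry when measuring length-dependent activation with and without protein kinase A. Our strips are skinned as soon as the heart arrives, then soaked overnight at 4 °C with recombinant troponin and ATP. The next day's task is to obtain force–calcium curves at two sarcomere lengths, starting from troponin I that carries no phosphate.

1. Schedule dephosphorylation after the soak. Kinases left in the strip probably phosphorylate the new troponin overnight, which can hide part of the protein kinase A response and undo any earlier dephosphorylation. Inhibitors would leave native phosphate in place.
2. Mount the strip and change into rigor buffer three times. This removes the ATP that kinases use.
3. Make three further changes with EGTA omitted and 1 mM MnCl₂ added. The phosphatase needs manganese, which EGTA would bind.
4. Add lambda phosphatase to 3,000 units/mL for one hour at room temperature. It acts on both native and introduced troponin I.
5. Rinse in relaxing solution three times, ten minutes each, then set the length and record without delay, because ATP is available again.
6. Use this recording as the strip's own reference, since myosin-binding protein C and other proteins are also dephosphorylated.
7. Check companion strips by Phos-tag blot, aiming below 0.1 mol Pi/mol, because the procedure rests on limited rat work. Omit treatment if exchange alone meets that target.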